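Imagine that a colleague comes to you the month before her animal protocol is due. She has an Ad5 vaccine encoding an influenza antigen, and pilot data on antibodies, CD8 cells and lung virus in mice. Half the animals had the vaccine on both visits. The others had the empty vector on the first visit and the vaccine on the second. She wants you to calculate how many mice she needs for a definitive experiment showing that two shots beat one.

Base the calculation on a comparison with mice given buffer first, even if that takes another pilot. Her controls had already encountered Ad5, and that usually cuts or eliminates antibody and CD8 responses to an antigen it later encodes. Her gap is therefore probably too wide. Sample size scales with the inverse square of the gap, so if the real benefit is half as large, she needs about four times as many mice.

Set up four groups with matching doses, routes and timing. A gets vaccine twice. B gets buffer, then vaccine. C gets empty vector, then vaccine. D gets buffer twice and provides the challenge baseline.

Before injecting, make sure the insert has a known CD8 epitope. None has been found in Friend virus envelope, for instance. Vectors encoding that envelope can also suppress CD8 responses to other antigens, so anyone adding a CD8 immunogen should give it three weeks beforehand and verify the response against that immunogen alone.

Now take mean log titers. A minus B is the total priming effect, and that goes into your power calculation. C minus B is the vector effect, and A minus C is the antigen's contribution. Those two add up to the total.

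Give C minus B a confidence interval and a two-sided test for antibodies, again for T cells, and again for viral load. Why two-sided? Antibodies can rise for epitopes displayed on the fiber and, on thin evidence from one mouse strain, for Friend virus antigens. If A and C look alike and both beat B, the vector may explain much of the benefit.

Finally, confirm exposure with anti-vector antibodies, and inspect detection limits. Undetectable virus in both A and C cannot establish equivalence. Different labs get different answers here, so check the direction in your own system, and don't assume it carries over to other vectors or people.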